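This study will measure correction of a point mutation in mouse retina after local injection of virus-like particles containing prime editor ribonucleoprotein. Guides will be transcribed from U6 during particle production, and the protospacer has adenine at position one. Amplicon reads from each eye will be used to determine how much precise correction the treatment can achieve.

Convention would add a G before the adenine, but a mismatched extra G reduces editing about three- to fivefold at some targets in cultured cells given MS2-recruiting particles. Whether animals show this loss is not established, so we will test it in retina.

The unextended 20-nucleotide spacer will be our default. We will compare it with G-substituted and G-extended spacers, using identically prepared particles at matched, subsaturating volumes. The 20-nucleotide design giving more indel-free correction will advance, unless the extended design exceeds it by more than eye-to-eye variation.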